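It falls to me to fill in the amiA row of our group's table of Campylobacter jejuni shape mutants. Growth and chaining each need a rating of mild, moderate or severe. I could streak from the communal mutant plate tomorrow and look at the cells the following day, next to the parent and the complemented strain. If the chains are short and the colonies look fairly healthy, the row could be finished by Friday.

A quick "mild" would credit the deletion with a phenotype that restreaking has already softened. This mutant grows better with plate passage and loses its longest chains within five transfers, even with no suppressor found. The grounds are bench impressions and micrographs, with nothing counted, but I won't rate it from a plate of unknown history. I'll find our least-passaged isolate, or try rebuilding it, and compare it with the communal culture at 24 hours, clumps included. The early isolate will set the ratings, and the communal culture gets a second line, each with its passage history.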